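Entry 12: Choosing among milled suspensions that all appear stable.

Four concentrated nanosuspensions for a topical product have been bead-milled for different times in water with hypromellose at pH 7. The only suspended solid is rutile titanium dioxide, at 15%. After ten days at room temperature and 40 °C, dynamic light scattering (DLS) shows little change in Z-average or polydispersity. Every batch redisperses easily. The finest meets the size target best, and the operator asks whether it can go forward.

A hasty rejection of the finest batch, for fear of hidden crystal growth, would discard a sound candidate.

That concern applies when a crystalline solid dissolves appreciably in its vehicle, as some drugs do. The smallest particles are then the most soluble, and they feed larger crystals, particularly in warm storage. Sparse needles can escape DLS, so such suspensions need optical microscopy before anyone ranks them.

Here the solid is rutile, which is practically insoluble in neutral water at these temperatures. There is effectively no dissolved material to carry growth from one particle to another. The relevant risks are aggregation, settling and caking, and the usual tests address them.

Proceed with the normal selection.

1. Redisperse each batch in the same way and dilute it in a matching medium.
2. Compare replicate Z-average and polydispersity readings with the starting values.
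3. Check zeta potential and confirm that no hard sediment remains.
4. Advance the finest batch if it meets the specifications.

Confirm its behaviour in the finished product, and establish shelf life through longer storage.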